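Dear student,

To judge how badly slow-growing cells lose to their neighbours, fly geneticists measure how much of the developing wing those cells cover. For unknown reasons, they cover more in females. An unsexed batch that happens to be rich in females can therefore make a useless treatment look like a rescue.

Lung specialists meet something similar. A reference pooled across ancestries predicts slower decline in old age than the separate references do, probably because the group with the largest lungs dominates the oldest data. In both cases, a change in who is measured passes for a change in biology. Now to your proposal.

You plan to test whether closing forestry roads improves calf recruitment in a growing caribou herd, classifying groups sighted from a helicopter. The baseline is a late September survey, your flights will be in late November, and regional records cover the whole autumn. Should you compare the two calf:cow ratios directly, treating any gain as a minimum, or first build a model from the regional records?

Your two samples may also draw on different members. Mothers correspond to the female larvae, and the calendar to age in the lung data. If cows with calves join conspicuous groups later than other cows, which is untested, November will favour them and you will credit the road closure. Unlike the geneticist, you can't analyse each type separately, because their proportion is your measurement.

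Build the model. Observed caribou ratios can increase during autumn even as calves die, by roughly 10 per 100 cows a month in growing herds, so a late gain is no minimum. Fit ratio against day of year and year, with a random intercept for herd, using growth periods. Adjust both surveys to one October day, then repeat at both confidence limits of the slope, including sampling error. Report a gain only if it survives that range.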